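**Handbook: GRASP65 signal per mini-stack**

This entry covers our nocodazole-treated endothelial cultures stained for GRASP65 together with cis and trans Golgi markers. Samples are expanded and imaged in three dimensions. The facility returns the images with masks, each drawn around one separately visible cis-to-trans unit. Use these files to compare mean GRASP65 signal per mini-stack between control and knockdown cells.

Each mask already encloses one directly resolved stack, which settles the denominator. At ordinary confocal resolution, perhaps half the dispersed objects can hide two stacks, and counts must be estimated from length to avoid overstating content by about 50%. In these files, neighbors have their own masks, so ordinary averaging is correct.

1. Overlay a sample of masks on the marker channels. Reports of how often stacks pair are mixed, and this routine check lets you see for yourself that any neighbors were outlined separately.
2. Confirm that staining and acquisition settings match between conditions, because differences would look like changes in protein content.
3. Subtract background and integrate GRASP65 intensity within each mask, so that diffuse staining does not contribute.
4. Divide each cell's summed signal by its mask count. Give long masks a count of one too, because reclassifying a resolved stack as two would lower the result falsely.
5. Summarize by independent culture before comparing conditions, since stacks from one cell are not independent replicates.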